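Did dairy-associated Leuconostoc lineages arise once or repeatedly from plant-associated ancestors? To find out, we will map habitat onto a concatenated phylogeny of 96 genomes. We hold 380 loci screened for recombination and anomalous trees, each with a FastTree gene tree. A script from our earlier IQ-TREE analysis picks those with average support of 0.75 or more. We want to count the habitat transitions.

Work backwards from the count. Transitions are inferred on a tree, the tree comes from selected loci, and a locus is selected when m = Σs/n reaches 0.75, where s runs over all n internal supports, even zeros.

Each s is a program's assessment of the substitutions favouring one branch. If changing programs raises m by d, the effective threshold becomes 0.75 − d. For FastTree relative to IQ-TREE's SH-aLRT, d can be large enough to admit almost everything. Your count could thus rest on essentially unfiltered data.

Restore the intended threshold by rebuilding the gene trees with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, one per core, allowing roughly five times the runtime. Divide supports by 100 and select again. Infer the concatenated tree in IQ-TREE using model selection and several searches, then root it and reconstruct habitats.

Repeat the reconstruction using all 380 loci, because support filtering is not known to improve species-tree accuracy. Differing counts reveal sensitivity to locus choice, while matching counts say little unless the filter removed a substantial share.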